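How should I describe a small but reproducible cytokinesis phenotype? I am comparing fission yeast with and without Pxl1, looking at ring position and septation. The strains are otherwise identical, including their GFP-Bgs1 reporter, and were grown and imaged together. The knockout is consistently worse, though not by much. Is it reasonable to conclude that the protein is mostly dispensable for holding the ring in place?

No, because your reporter partially suppresses both defects you are scoring. Matching backgrounds cancels a tag's effect only when it affects both strains equally. GFP-Bgs1 helps pxl1Δ, whereas wild-type septa are centered already. For now, say that Pxl1 contributes and that the GFP-Bgs1 background probably understates how much.

To get the real size, add wild type and knockout with untagged Bgs1, and stain all four strains with Calcofluor White. Call a septum off-center when 100 × (L/2 − d)/L exceeds 10, where L is cell length and d is distance to the nearer tip. Record single and multiple septa separately. In untagged knockouts, expect about a third of septa to be off-center and nearly half of cells to be septated.

Report the untagged knockout-minus-control gap as your effect. The tagged gap minus the untagged gap estimates bias, with negative values indicating rescue. Give a confidence interval across replicates.

The evidence covers only one construct, so test yours. Validate any replacement reporter as well: Cdc15-GFP, for example, is partly defective and lethal with pxl1Δ.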